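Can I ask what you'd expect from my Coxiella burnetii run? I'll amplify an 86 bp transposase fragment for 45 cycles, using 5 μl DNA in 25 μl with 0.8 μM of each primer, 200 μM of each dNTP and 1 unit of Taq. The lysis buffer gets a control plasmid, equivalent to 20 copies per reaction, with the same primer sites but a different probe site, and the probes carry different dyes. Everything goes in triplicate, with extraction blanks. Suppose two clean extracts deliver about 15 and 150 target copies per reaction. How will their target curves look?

The control shares your primer sites, so my first thought is whether it could crowd out the weaker target. Let me put numbers on that. Each primer at 0.8 μM in 25 μl gives 20 pmol, or about 10¹³ molecules, and the dNTPs are ample for such a short product. Reagents and enzyme only become limiting late, generally after the curves have crossed threshold. To hide the target, the control would need a large head start or much better amplification. At 20 copies against 15, they start essentially level, and at 150 the target leads. So competition might lower the weaker sample's plateau a little, but it shouldn't appreciably delay detection.

I'd expect clear sigmoidal target curves in all three replicates of both extracts. As a rough estimate, 150 copies should cross around cycles 31–33 and 15 copies around 34–37, about 3.3 cycles apart at good efficiency. The 15-copy replicates will scatter a bit more, perhaps by half a cycle, from sampling alone. Your blanks should show the control curve and a flat target channel.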